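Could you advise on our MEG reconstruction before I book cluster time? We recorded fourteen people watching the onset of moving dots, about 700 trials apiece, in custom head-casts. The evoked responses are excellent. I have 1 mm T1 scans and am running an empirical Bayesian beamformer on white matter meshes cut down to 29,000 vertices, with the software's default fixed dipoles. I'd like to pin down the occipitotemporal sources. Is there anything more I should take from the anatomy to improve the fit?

Point every dipole from its white vertex toward the matching pial vertex. With those positions written as w and p, use (p − w)/‖p − w‖ and keep the source at w. This link vector is typically about 25° off the surface normal that your software probably uses, and data as good as yours should be sensitive to differences from around 15°.

Don't spend cluster time on full-resolution or patch-averaged normals. On a white mesh like yours they amount to a tilt of only 10° or so, and they still rely on one boundary that columns needn't cross perpendicularly.

To build the model, reconstruct both surfaces from your existing scans with vertex-for-vertex correspondence. Cut one down by discarding vertices, then carry its surviving indices and triangles over to the other. Running the reduction twice would scramble the partners. Calculate the vectors and redo the lead fields.

Next, confirm that the change is big enough to see. For default direction a and new direction b, signed the same way, evaluate atan2(‖a × b‖, a · b) throughout the mesh. If the mean comes in under roughly 15°, lower your expectations. You can tailor that figure by simulating active patches and inverting them with orientation errors in steps of about 7°, noting where free energy sinks 3 below the correct model. Match your real SNR carefully, as it counts for more than co-registration error.

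Finally, invert each person's motion response under each option, taking the decimated-normal free energy as zero. Count how many exceed 3 and, separately, how many fall below −3. Run random-effects family inference across people for orientation method and any source surfaces you compare. Look at the occipitotemporal peaks, which may shift by around a centimetre.

Let that comparison decide, because the evidence so far is sparse and shows improved fit without confirming column directions. It doesn't extend to induced power or coarser meshes. Anyone with weak responses will show little difference, and for a bad segmentation I'd consider loose orientations.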